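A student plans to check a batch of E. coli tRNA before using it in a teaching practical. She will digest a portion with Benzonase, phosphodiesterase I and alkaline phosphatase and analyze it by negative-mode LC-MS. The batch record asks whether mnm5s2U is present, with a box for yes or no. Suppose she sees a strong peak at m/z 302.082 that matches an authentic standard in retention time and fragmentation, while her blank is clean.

**1. When can reading only the free nucleoside give a misleading answer with this digest?**

It can mislead when the goal is the amount of mnm5s2U in the tRNA. A few percent remains as a resistant dinucleotide, and an unknown share appears as a product 154 Da heavier than the nucleoside. Ordinary calibration leaves both out. Someone measuring an amount should monitor all three forms and treat the free value as a minimum until the others are accounted for or shown to be negligible.

**2. Could those losses change this student's answer?**

They could not. Her record asks only about presence, and the free peak clearly matches the standard. Material in other forms would make that peak smaller, but it would not undo the identification.

**3. What should she do to complete the record?**

She should use the usual comparison of mass, retention time and fragments, and file it with the blank. She needs no extra ions or recovery experiment for this purpose. She ticks yes and reports that mnm5s2U was detected.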